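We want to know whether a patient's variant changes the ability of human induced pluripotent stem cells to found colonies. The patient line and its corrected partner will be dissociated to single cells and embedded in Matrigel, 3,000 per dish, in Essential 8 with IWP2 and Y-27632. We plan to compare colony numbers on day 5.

A colony appears only when a cell survives isolation and then keeps dividing. With N cells seeded, a surviving fraction s, and a fraction g of survivors that grow, the expected count is N × s × g.

If the medium makes s small, both lines yield few colonies, however well they could grow. That is the risk here. Essential 8 has no albumin, and sparsely embedded cells still die in it despite Y-27632. Increasing N invites aggregation, so raise s instead.

Seed both lines in Essential 8 containing **1% (w/v) serum albumin together with 10 µM Y-27632**, plus 2 µM IWP2. Survival should be comparable to that with 10% CloneR. Mix the suspension 1:1 with Matrigel, let it set at 37°C for 30–60 minutes, and cover with the same medium. Withdraw albumin after 24 hours. On day 5, calculate percentage efficiency as 100 × colonies / N.

Laboratories differ on this benefit. Before interpreting genotype, test each line in triplicate with Y-27632, albumin, both, and CloneR.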